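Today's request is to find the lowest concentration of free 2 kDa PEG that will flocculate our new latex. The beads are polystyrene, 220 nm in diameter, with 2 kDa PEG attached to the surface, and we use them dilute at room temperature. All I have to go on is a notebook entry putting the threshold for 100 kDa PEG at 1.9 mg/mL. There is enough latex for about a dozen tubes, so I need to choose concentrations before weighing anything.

My instinct is to try a few times the old dose, but that would probably waste every tube. Short PEG on this sort of grafted bead needs roughly 40–50 times as much by mass, so I should expect 75–95 mg/mL. I will make a 300 mg/mL stock and try 0, 40, 60, 80, 100, 125 and 150 mg/mL at a fixed bead concentration, looking for quickly forming sediment. Since little evidence backs that multiplier, I will save five tubes for narrowing the threshold or searching higher.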